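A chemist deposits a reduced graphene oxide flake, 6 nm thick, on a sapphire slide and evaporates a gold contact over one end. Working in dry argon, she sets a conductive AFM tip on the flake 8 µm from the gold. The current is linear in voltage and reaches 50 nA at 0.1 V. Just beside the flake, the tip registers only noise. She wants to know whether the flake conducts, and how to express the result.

Sapphire insulates, so no electrode lies beneath the tip. Parallel currents add, giving

I = (G_flake + G_leak)V, and hence dI/dV = G_flake + G_leak.

Over a conductive substrate, G_leak can dominate at heights up to roughly 20 nm, and slopes count only above where insulating and conducting references diverge. Evidence on that height is mixed, and it can be far lower, so anyone using that geometry should measure it.

Here the gold is micrometres away, so G_leak ≈ 0. The flake conducts, with G_flake = 50 nA / 0.1 V = 500 nS, contacts included.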